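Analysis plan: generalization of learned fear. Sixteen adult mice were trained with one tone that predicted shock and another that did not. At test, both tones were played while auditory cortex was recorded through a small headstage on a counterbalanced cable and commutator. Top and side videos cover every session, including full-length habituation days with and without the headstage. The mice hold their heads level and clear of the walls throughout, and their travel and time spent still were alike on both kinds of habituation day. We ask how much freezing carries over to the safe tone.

Freezing will be scored from video by the standard motion threshold. Recording hardware undermines this measure when its weight leads a mouse to set it down on the floor or against a wall, where a rest cannot be told from a freeze. Here the load is supported, and the existing footage shows normal head carriage and activity. The recorded animals can therefore supply their own behavioral scores.

An observer unaware of tone identity will label muted clips drawn from all mice, marking periods of at least one second with no movement other than respiration. We will exclude the upper cable from the analyzed image so that its sway does not register as movement. The threshold will be fitted on half of these clips, verified on the remainder, and then fixed.

After confirming that immobility is low at baseline and increases with the shock-paired tone, we will calculate percent freezing to each tone. Generalization will be expressed for each mouse as safe-tone freezing divided by paired-tone freezing, and summarized with a 95% confidence interval.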